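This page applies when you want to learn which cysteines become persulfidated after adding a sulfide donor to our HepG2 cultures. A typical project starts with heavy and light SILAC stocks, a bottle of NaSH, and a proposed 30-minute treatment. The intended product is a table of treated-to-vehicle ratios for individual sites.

Pilot NaSH against vehicle, alongside a polysulfide control, before committing to the full experiment.

1. Test your intended pulse in our cells and assay. Brief sulfide exposure can increase almost no sites, although 1 to 24 hours can raise total persulfidation in other cells. Results differ among labs, and the cause is untested.
2. Include 200 μM Na₂S₄ for 30 minutes. Unlike sulfide, it modifies reduced thiols directly. It can raise most quantified sites, as can hours of GYY4137.
3. Quench with trichloroacetic acid, label denatured proteins with iodoacetyl-biotin, mix, digest, and capture on streptavidin. Elute with TCEP, which leaves ordinary thiol peptides bound, then add iodoacetamide.
4. Normalize to the median of non-cysteine input peptides, because centering the eluate erases broad responses.
5. Compare cysteine peptide distributions. A shift with polysulfide alone supports no detectable sulfide induction, whereas two flat distributions call for troubleshooting.
6. Scale up to four label-swapped replicates. Choose polysulfide for mapping susceptible sites, or first optimize dose and time if sulfide itself is your question.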